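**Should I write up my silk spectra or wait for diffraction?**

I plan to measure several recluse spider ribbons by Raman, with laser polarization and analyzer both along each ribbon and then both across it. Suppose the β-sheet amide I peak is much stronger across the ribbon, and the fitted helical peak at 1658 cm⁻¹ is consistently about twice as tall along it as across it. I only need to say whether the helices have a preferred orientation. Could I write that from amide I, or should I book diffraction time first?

**Best answer**

You could write it from amide I. That band becomes ambiguous when its helical component shows no polarization preference, because disorder, opposing contributions and particular tilt angles can all give zero. Recluse ribbon silk can show such a zero while other helix-associated bands are polarized. In the case you describe, though, the helical peak changes twofold, which randomly oriented helices would not produce.

The ordinary analysis goes as follows.

1. Use spectra covering 1150–1750 cm⁻¹, with the same acquisition settings for both directions.
2. Fit Gaussian–Lorentzian peaks, sharing positions, widths and shapes between the two spectra. Put five in amide I, including the one at 1658 cm⁻¹, and begin with six in amide III.
3. Convert the heights to P = (I∥ − I⊥)/(I∥ + I⊥). A ratio of two to one corresponds to about +0.33.
4. Refit 15 times, randomly changing starting positions and widths by up to ±5 cm⁻¹, heights by up to 10% and Lorentzian content over 0–100%. This tests stability, although it does not validate the peak count or assignments.
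5. Check that most coil bands give P near zero and that most β-sheet bands share a similar magnitude.
6. Compare the ribbons, varying the number and widths of neighboring peaks to confirm that the polarization does not depend on those choices. The helix-associated bands at 1266 and 1416 cm⁻¹ are already in your spectra and cost little to include, but you have no amide I zero for them to call into question.

With 1658 cm⁻¹ still clearly polarized after these routine checks, report that the helical component has a preferred orientation. Give P and its spread among ribbons, and write it up without waiting for diffraction.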